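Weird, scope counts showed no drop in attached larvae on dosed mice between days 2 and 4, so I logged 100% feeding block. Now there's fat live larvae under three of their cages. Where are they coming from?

They almost certainly fed on those mice, so the block wasn't 100%. Flat larvae are easily missed on day 2, swollen ones are obvious by day 4, and dead ones stay attached, so counts can hold steady while some drop off. Dosing may also have delayed detachment past day 4. Recheck the mice now, since a fall from the day 4 count would support that.

Correct the log to "no net detachment", and check those three cages' dosing records and whether control larvae could have strayed in. Measure plasma drug if you can, since a few underdosed mice can produce all the survivors. Collect from every cage twice daily until no live larvae remain attached, and keep the engorged ones to see whether they molt.

Next time, apply a known number, house mice singly over water through at least day 7, and score engorged larvae recovered per mouse against controls.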